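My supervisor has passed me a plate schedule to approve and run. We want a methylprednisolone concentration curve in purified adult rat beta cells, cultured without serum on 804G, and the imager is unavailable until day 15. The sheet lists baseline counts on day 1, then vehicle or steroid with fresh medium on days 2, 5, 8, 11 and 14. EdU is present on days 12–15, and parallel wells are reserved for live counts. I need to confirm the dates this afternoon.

The first dose falls on day 2, even though imaging is almost two weeks later. That is the date I needed to see. A distant booking causes trouble when someone postpones treatment to meet it, because untreated cells can lose their ability to respond to glucocorticoids by day 6 while looking perfectly healthy. This schedule starts by day 3 and keeps the steroid present, so that concern doesn't arise.

Nor do I need an earlier imaging slot. Under continuous exposure, cells should still be entering S phase on days 12–15, and by then an effective concentration should have raised cell numbers by roughly half.

I'll confirm the dates as written. EdU goes in at 10 µM on day 12, and I'll include it in the day 14 medium change so that the pulse lasts the full 72 hours. On day 15, I'll count whole parallel wells with Hoechst and propidium iodide, normalize to vehicle and to baseline, and plot counts and labeled fractions against concentration as usual.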